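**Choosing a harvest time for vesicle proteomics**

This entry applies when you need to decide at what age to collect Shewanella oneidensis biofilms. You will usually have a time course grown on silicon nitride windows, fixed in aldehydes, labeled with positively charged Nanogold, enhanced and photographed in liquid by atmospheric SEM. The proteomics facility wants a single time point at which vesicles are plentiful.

A time picked straight from these images could miss the peak, because gold alone can leave vesicles indistinct while cells look crisp. Counterstain before counting. Use a fume hood, and wash with distilled water after every stain.

1. Rinse the gold-enhanced dishes in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. Add 2% osmium tetroxide and 1.5% potassium ferricyanide in this buffer for 20 minutes, because osmium binds the membrane itself.
2. Add filtered 1% thiocarbohydrazide for 20 minutes so that more osmium can attach.
3. Supply that metal as 2% aqueous osmium tetroxide for 30 minutes.
4. Strengthen contrast with 2% aqueous uranyl acetate overnight at 4 °C, followed by 0.4% lead citrate for 2 minutes.
5. Image at 30 kV in about 10 mg/mL glucose to limit radical damage. Count per cell and per 100 µm².
6. View purified vesicles with and without counterstain, since the supporting evidence is qualitative and from another species. Stain medium alone to recognize precipitates.
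7. Confirm your chosen time by assaying supernatant, because imaging reaches only about 2–3 µm from the film.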